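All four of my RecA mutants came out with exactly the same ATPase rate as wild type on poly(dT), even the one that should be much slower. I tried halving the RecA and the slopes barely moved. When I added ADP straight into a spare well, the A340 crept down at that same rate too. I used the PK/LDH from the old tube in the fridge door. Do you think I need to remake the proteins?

No, keep your proteins. The old PK/LDH has almost certainly lost activity and is setting the rate. Added ADP should drop the A340 within seconds, so that slow creep is the giveaway.

1. Get fresh PK/LDH and use about 20 U/mL of each, with 2 to 3 mM PEP. Check that the buffer supplies potassium and magnesium, which pyruvate kinase needs.
2. Spike in 50 to 100 µM ADP. If the drop is still slow, remake the PEP and buffer.
3. Confirm that halving RecA roughly halves the slope and that doubling PK/LDH changes nothing.

Then rerun all five proteins, since the existing rates can't be corrected. Wild type should give roughly 25 to 30 ATP per minute per bound RecA at 37 °C.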